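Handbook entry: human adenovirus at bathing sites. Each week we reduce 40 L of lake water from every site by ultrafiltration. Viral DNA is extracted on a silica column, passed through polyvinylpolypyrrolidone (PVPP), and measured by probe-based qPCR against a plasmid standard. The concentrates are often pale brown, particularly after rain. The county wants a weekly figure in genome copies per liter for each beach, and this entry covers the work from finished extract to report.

The usual approach is to add bovine serum albumin (BSA) to the mix, and its weakness is that it may do little for RNA viruses when humic substances survive cleanup. One-step RT-qPCR of such extracts calls for T4 gene 32 protein at 25 ng/µL as well, probably because it assists reverse transcription. Adenovirus has a DNA genome, and this assay has no reverse transcription step. There is no reason to expect that benefit here, so proceed with BSA.

1. Prepare a bulk mix with non-acetylated BSA at a final 400 ng/µL, which is 0.5 µL of 20 mg/mL stock per 25 µL reaction. The acetylated form can itself inhibit PCR.
2. Add 5 µL of template per well, in triplicate. Use the same mix for standards and no-template controls so that all wells are comparable.
3. Spike equal amounts of adenovirus DNA into a portion of each extract and into clean water. Humic material can still affect the polymerase, and experience with additives differs among labs, so this is your check that BSA is enough.
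4. Subtract the water threshold cycle from the extract threshold cycle, allowing for any adenovirus already in the sample. Accept a delay of up to about two cycles, which is the conventional limit.
5. Dilute or repurify any extract that exceeds the limit, then retest it. Dilute only as far as needed, because a tenfold dilution costs about 3.3 cycles of signal.
6. Read copies from the standard curve and scale by any dilution and by the fraction of the original sample in the well. Divide by 40 L to obtain the figure the county needs.
7. Report a negative as not detected if its spike passed. If the spike remains delayed, report it as inconclusive, since virus could have been missed.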